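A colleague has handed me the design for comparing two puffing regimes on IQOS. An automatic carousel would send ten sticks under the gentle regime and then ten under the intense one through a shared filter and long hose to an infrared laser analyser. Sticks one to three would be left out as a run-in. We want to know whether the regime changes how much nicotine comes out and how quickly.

The intense regime would always get the used hose, which bothers me. On FTIR, IQOS nicotine peaks together with the volatile gases for the earliest sticks, then lags more with each successive one. If that comes from nicotine depositing and later returning to the vapour, our long hose could do the same, and I might mistake running order for slower release. The run-in would also remove the readings with the smallest delay. A cigarette control offers no protection, since reference cigarettes don't shift this way.

I have yet to see how this analyser and hose behave. I'll start clean, fit a new filter and run ten sticks under one regime, recording nicotine's lag behind a volatile gas and its full integral, including the tail. After another cleaning and filter change, one extra stick will show whether the signal comes back. Then I'll repeat for the other regime.

Without drift, every stick stays in. With drift, I'll try loading just three at a time, renewing the filter and cleaning between loads. Whether that gets the yields right is a question for direct pad collection, which I'll run for both regimes. Either way, I'm alternating the regimes and deleting the run-in.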